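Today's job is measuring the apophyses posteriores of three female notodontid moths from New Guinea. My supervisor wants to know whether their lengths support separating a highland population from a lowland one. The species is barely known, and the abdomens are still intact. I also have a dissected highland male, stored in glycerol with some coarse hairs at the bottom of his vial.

Those hairs make me pause, because he may have deciduous setae. Female mimallonids can carry such setae in pouches next to the papillae anales, and can lose most of them simply by being extended. Pulling these abdomens straight for measurement might erase something similar, and I would rinse it away as dirt. That loss is barely documented even in mimallonids, but checking costs me only a few photographs.

I'll photograph his loose setae and valve bases, then put his dish and tools aside. Each macerated female goes into fresh dilute ethanol. **Before any brushing or flushing, I'll inspect her retracted terminalia and take dorsal and ventral focus stacks.** Only then will I ease the segments out, collecting anything released into vials labeled by specimen and side. A second set of stacks will show whether anything went missing.

I'll compare any saved setae with his and with her own. A match to his would hint at transfer without proving that they belong to one species. After that I can clean and measure.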